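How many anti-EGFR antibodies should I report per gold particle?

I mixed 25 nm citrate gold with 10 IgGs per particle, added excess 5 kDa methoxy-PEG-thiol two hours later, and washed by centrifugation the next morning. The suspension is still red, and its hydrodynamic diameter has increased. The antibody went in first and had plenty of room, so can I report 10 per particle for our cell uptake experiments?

**Best answer:** No, you may have almost none. Antibody that is only adsorbed can become undetectable after overnight PEG-thiol and washing, even when added first and below saturation. The thiol probably displaces it, and PEG alone could explain your larger diameter.

Remake the particles with a sulfur anchor on the antibody. React 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate with IgG at 2.5:1 in HEPES-buffered saline, pH 8.6, overnight at 4 °C. Incubate the product with bare gold for two hours at 4 °C, then backfill overnight in the cold and wash. Expect about half to stay.

To get a reportable number, determine particle concentration at 450 nm (ε ≈ 1.1 × 10⁹ M⁻¹ cm⁻¹). Strip an aliquot with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold. Quantify the supernatant by fluorescently stained SDS-PAGE against unmodified and PEGylated standards. Divide moles of antibody by moles of particles.

Labs disagree about how much adsorbed antibody survives, so check by processing unmodified IgG alongside.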